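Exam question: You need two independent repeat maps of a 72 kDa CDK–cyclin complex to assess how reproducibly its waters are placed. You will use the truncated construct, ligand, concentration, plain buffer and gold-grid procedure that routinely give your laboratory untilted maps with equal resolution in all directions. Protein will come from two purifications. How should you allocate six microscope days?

Model answer: The allocation depends on a small particle offering enough different views in a thin film. If one face dominates, probably by adhering to the air–water interface, longer collection does little to cure the resulting smear. Susceptible CDK–cyclin complexes therefore merit an initial trial with 200 µM lysine-rich peptide, assessed in 3D.

That trial is useful only where views are lacking. Equal resolution in all directions shows that this construct supplies them under precisely the intended conditions, and the repeats change none of those conditions.

No days need be reserved for additives or tilted data. Freeze each purification by the established procedure, select good ice as usual, and give each three days of untilted collection with matching settings. Process the datasets independently, then compare water positions at a common resolution.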